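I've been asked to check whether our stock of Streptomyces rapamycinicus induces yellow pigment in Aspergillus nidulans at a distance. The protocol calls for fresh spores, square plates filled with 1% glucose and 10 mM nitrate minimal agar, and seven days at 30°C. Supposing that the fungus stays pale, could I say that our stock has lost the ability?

What gives me pause is that nothing holds down the number of cells sharing the stimulus. More claimants on a finite supply means smaller portions. I remember that extra detector antibody can weaken a rapid test's line, probably by taking the sites that the capture antibody needs.

My finite supply is the inducer, and my claimants are hyphae. Despite its name, minimal agar grows a dense mat in which induction hardly shows, possibly because each portion is too small. I could end up throwing away a perfectly good stock.

So I'll keep the fungus thin by adding no carbon or nitrogen to the bulk agar. The minimal agar goes into one 15 mm well, with 1 µL of fungal spores at 5 × 10⁶/mL. M79 agar goes into another, with 1 µL of bacterial spores at 5 × 10⁸/mL. I'll try several spacings, include a fungus-only plate, and judge the stock by the sparse growth facing it.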